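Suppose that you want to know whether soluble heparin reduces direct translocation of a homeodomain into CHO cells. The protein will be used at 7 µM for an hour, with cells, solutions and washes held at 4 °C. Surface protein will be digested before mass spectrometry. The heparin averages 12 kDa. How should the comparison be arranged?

A competitor with several binding sites can clump its target when the target is in surplus, opening another way into the cell. At 37 °C, low doses of long heparin can thus raise homeodomain uptake severalfold, probably because the clumps are endocytosed.

That route requires working endocytosis, however, and these cells are kept at 4 °C. Even if clumps form, the cells cannot engulf them. Translocation continues in the cold and appears to need heparan sulfate anchored in the membrane, so soluble chains should simply inhibit it.

Set up an ordinary competition. Incubate cells with protein alone or with protein plus 100 µg/mL heparin, process both identically, and express uptake relative to the cold wells without heparin.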